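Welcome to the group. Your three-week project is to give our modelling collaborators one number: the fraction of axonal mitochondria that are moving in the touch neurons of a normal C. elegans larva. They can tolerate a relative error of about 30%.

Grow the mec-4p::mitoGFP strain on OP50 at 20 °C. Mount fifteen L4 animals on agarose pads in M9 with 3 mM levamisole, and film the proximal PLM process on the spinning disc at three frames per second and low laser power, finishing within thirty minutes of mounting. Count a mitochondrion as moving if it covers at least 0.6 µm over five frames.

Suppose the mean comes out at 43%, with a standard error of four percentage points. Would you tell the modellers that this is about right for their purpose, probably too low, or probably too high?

A standard error of four points is about 9% of our estimate, so precision is adequate and we need to think about bias. Most axonal mitochondria are anchored, with typical moving fractions of roughly 10 to 30%, depending on the preparation and definition. Our 43% is high against that, and it meets the modellers' tolerance only if the truth is at least about 33%.

Could we nevertheless be undercounting? Five frames span about 1.3 seconds, so our rule requires roughly 0.45 µm per second and will miss slow movers. Low laser power could also hide small, dim ones. Both are possible, but neither explains an already high value. Light damage is a weak concern with such gentle imaging.

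Levamisole makes it tempting to answer too low, since anaesthetics can suppress transport. But it paralyses by activating acetylcholine receptors and contracting muscle, and it is not a direct motor inhibitor. We are filming a mechanosensory neuron in a contracted animal under a coverslip, so we cannot assume transport is reduced, and stress could even mobilise mitochondria.

Our scoring also has ways to inflate the result. A small twitch can shift an anchored mitochondrion by 0.6 µm, and one brief run earns the label of moving for the whole film. Meanwhile, new movers keep entering the field while stationary ones are counted only once, so we risk exceeding the fraction moving at any one time.

We should tell the modellers that 43% is probably too high, with moderate confidence because we have inferred the bias and not measured it. Before they adopt it, we should rescore the films in short windows against stationary landmarks and compare a few larvae immobilised without drug.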